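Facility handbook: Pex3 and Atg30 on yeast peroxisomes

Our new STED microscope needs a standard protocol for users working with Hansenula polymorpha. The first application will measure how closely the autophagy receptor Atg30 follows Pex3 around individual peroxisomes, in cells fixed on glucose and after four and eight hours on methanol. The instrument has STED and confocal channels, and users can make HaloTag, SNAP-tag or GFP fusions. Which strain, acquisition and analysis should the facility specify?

Plan each channel separately. With HaloTag, Pex3 gives clear STED rings, whereas Atg30 is very faint and stays sparse even as its level rises. Its general location shows, but measuring variation along a membrane takes more signal. Independent noise lowers a correlation, so changing abundance can resemble changing colocalisation.

Why is Atg30 so sparse? Probably each small STED spot holds too few molecules, although poor labelling or real clusters could also explain it. The starting protocol rests on the image quality and does not require that question to be settled.

1. Tag Atg30 with GFP for confocal recording. This is the main choice, giving up resolution for a more usable image of the scarce protein.
2. Tag Pex3 with HaloTag and stain with silicon rhodamine. HaloTag labels Pex3 more densely than SNAP-tag does.
3. Record Pex3 by STED and GFP in confocal mode simultaneously, so that the sharp outline shows where to measure.
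4. Fit a circle to each ring and sample both channels along it. Make the GFP band twice as wide to accommodate its lower resolution.
5. Smooth both profiles with a moving average to reduce noise, then calculate Pearson's r per organelle.
6. Report Atg30 intensity beside r, so that readers can see whether they change together. Describe the result as co-distribution at confocal resolution.
7. Do not read a near-zero r on glucose as independence. Atg30-GFP is sometimes barely detectable there, and those peroxisomes are too small for confocal imaging to resolve.
8. If a user wants a STED profile of the partner, first image the same fixed cells twice at the lowest expression needed and compare profiles along each ring. One that fails to repeat is too noisy to correlate, while one that repeats may still be incompletely labelled.

Save Pex3-Halo STED with confocal Atg30-GFP as the facility preset.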